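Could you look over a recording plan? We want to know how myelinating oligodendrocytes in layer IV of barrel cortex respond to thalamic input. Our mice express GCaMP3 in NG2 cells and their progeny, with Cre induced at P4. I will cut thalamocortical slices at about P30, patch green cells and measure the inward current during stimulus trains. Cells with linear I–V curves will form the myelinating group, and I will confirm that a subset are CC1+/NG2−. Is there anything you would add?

Add a stain for myelin basic protein (MBP), and count a cell as myelinating only if its processes join MBP+ sheaths. In at least one such line, with your region, age and induction window, cells picked by live fluorescence have linear curves and are CC1+/NG2−, yet lack MBP. They are probably still differentiating, so your criteria would assign their responses to the wrong stage.

Before recording, stain matched fixed sections for GFP, CC1 and MBP to see whether labeled cells with sheaths are common. Then patch a pilot set with 5 mM biocytin, fix the slices, reveal the fills with streptavidin and stain for MBP alongside CC1 and NG2. Believe a negative only where myelin at the same depth has stained.

If the sections contain plenty of labeled myelinating cells but your fills lack MBP, try a reporter verified to stay bright in mature cells. If they contain few, try labeling independently of this line. Meanwhile, report the thalamic responses as those of putative differentiating oligodendrocytes selected by live GCaMP3 fluorescence.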